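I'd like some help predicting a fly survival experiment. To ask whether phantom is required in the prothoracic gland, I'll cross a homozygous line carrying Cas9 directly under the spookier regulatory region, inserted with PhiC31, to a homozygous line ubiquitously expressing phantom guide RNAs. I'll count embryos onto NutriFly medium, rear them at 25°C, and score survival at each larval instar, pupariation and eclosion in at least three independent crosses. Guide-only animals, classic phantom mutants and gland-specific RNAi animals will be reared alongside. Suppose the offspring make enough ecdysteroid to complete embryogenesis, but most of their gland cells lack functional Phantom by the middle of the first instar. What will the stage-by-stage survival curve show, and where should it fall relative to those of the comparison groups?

Phantom is needed to make ecdysone, and each molt requires a fresh pulse. These offspring will hatch, but lose most synthetic capacity around the time the first larval pulse is needed. Those with enough residual hormone may molt once more before stalling.

Could Cas9 alone kill them by damaging the gland? It would have to disable most of the tissue within a day or two. Such toxicity is mainly a concern with very strong expression, and a single copy without GAL4 amplification is unlikely to cause it, so the prediction stands.

Expect near-normal hatching, followed by a steep drop at the first-to-second instar transition. Arrested larvae may linger for days, some will reach the second instar, and few or none will pupariate or eclose. Classic null mutants will drop earlier, dying as embryos, while guide-only animals will mostly reach adulthood. The CRISPR curve should lie between these, close to the early larval arrest of effective gland-specific RNAi, with their exact order depending on knockdown strength.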